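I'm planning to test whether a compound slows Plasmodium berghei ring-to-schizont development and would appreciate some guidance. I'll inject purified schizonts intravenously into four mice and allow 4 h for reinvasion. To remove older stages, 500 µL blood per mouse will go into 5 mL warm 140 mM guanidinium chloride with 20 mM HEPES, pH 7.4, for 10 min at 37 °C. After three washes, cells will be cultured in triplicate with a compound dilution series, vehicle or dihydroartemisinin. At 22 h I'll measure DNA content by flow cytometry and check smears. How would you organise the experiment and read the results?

Let's start with what the cells go through before they meet the compound. Guanidinium is a denaturant, so could it damage our rings? General protein unfolding usually takes molar concentrations, whereas we have a roughly isotonic 140 mM for ten minutes, followed by three washes. Here it should act by entering through the increased permeability of cells carrying older parasites and lysing them osmotically, largely sparing young rings. Vehicle and drug wells share that exposure, so modest losses cancel. Injury that sensitised rings to the compound wouldn't cancel, but it is unlikely if vehicle cultures mature normally. A mock-treated aliquot will confirm that cheaply.

Next, is our comparison fair in time? The rings start at about 0 to 4 hours old, so we read them at roughly 22 to 26 hours, around the end of their cycle. P. berghei schizonts generally don't rupture in static culture, so the vehicle wells retain their high-DNA cells. Those controls do plateau, however, which lets slightly delayed parasites begin to catch up. An earlier sample would help us see a small delay.

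The plan should work as designed. We split each mouse's washed cells across all treatments at matched haematocrit and solvent concentration, keeping a starting sample and uninfected blood to set gates. After excluding leukocytes and doublets, we measure the fraction of infected cells with multiple genomes and their DNA intensity, normalise to that mouse's vehicle and fit a curve per mouse. Vehicle should give mostly segmented schizonts, with some gametocytes remaining at low DNA content, while dihydroartemisinin should leave small or pyknotic parasites. A dose-dependent fall in DNA content, with immature forms on smears, means the compound impairs development. To call that slowing specifically, we sample again at about 28 to 30 hours, when delayed parasites should have advanced and arrested or dead ones will not.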